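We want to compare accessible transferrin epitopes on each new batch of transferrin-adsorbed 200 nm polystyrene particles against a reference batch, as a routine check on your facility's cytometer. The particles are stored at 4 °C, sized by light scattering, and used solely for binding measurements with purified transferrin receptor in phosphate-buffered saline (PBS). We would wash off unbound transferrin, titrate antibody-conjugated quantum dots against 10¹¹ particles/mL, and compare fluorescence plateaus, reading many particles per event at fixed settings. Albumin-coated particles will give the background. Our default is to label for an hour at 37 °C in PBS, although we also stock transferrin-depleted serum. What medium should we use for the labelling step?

The medium determines which surface the antibody sees, so it should reflect the surface your receptor will meet. Your particles are used only with purified receptor in PBS. Serum proteins, even with transferrin removed, could cover or displace the adsorbed transferrin. That would be relevant for particles destined for cell culture or blood, but here it could create or conceal batch differences through a process that never occurs in your experiments.

Serum might reduce nonspecific sticking of the quantum dots, but your albumin-coated particles already estimate that background. An hour at 37 °C could allow some transferrin to rearrange or detach after cold storage. However, protein adsorbed to polystyrene generally leaves slowly without competing proteins or detergent, your wash removes the loose fraction, and the reference receives the same treatment.

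Saturation also looks attainable. At 10¹¹ per mL, the particles are about 0.17 nM, and each has room for at most several hundred quantum dots, giving up to roughly 100 nM of sites. Your titration will show whether you reach the plateau. Because the dots are bulky, that plateau reports epitopes accessible to this probe and won't count every transferrin molecule, which is suitable for a relative check.

Reading many particles per event makes the signal depend on how many occupy the illuminated volume. With the same particle concentration and fixed settings, that factor should be equal for the new and reference batches. A size difference or substantial aggregation could upset the comparison, but your light scattering already checks the batches for both.

None of these points gives you a reason to add serum or alter the procedure. Label for an hour at 37 °C in PBS, as you planned.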